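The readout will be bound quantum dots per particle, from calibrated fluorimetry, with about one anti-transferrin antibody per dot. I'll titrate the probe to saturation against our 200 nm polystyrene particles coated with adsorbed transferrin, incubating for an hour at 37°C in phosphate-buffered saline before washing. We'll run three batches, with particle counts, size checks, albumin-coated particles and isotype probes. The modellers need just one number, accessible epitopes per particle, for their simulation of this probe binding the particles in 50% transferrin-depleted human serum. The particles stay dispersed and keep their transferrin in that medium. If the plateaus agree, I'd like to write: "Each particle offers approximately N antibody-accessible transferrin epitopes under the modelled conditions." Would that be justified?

The sentence requires that the plateau count specific binding, that bound dots represent the sites being modelled, and that the same sites be available in buffer and in serum.

Calibrated fluorimetry, particle counts and size checks support the count, while albumin-coated particles and isotype probes test specificity. A bulky dot may cover several epitopes, and one antibody may bridge two, so the plateau need not equal the number of molecular epitopes. However, the simulation concerns this same probe, making its binding capacity the relevant quantity.

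The remaining step is the transfer from saline to 50% serum. Depletion removes competition from free transferrin, and aggregation and transferrin loss are excluded by the stated facts. Yet transferrin that stays attached does not necessarily stay exposed. Half-strength serum contains roughly 30 to 35 mg/mL of other proteins, which can adsorb into gaps on the polystyrene and onto the transferrin layer. These proteins are comparable in size to transferrin or larger, so they could cover epitopes while the particles remain dispersed and fully loaded.

None of the controls in buffer would detect this masking, and three batches could agree closely while all overestimating the capacity in serum. The size of the effect is unmeasured, but any error would pass directly into the only number the modellers receive.

The sentence is therefore not justified by the planned measurement. The titration should instead be run in 50% transferrin-depleted human serum at 37°C, with the same controls, after pre-incubating the particles in that medium for the exposure time being modelled. If those plateaus agree, their value can be reported as: "Each particle binds approximately N anti-transferrin quantum-dot probes at saturation in 50% transferrin-depleted human serum."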